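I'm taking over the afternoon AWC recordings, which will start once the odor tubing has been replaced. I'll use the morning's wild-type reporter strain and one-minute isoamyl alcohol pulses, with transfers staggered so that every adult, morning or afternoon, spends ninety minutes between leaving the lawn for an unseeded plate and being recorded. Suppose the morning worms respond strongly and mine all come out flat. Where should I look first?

Flat AWC traces make me think of feeding. Adults straight off the lawn lack an evident odor-removal rise, though not in every lab's hands, and with freshly picked worms I would compare fed and starved animals. But mine will have had ninety minutes without food, exactly like the ones responding that morning. Their strain and handling are unchanged, which points to the tubing. I'll leave the worm preparation alone, run dye through the new line, look for bubbles, leaks and swapped connections, and confirm that the stream reaches the nose and switches away on time.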